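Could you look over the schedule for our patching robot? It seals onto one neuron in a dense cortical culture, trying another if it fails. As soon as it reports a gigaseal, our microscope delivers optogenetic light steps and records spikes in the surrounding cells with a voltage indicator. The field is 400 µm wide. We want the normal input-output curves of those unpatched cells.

Program a ten-minute pause between sealing and imaging, and never go below five. Reset the timer after every approach, including failures, and use the same pause in every dish.

The robot's approach and seal mechanically launch a calcium wave that can cross your whole field. Untouched cells that join it may fire about a quarter more for the next couple of minutes, which would inflate your curves. Loading the pipette with bath solution will not prevent this.

Recovery times are only roughly known, so confirm in pilot fields that repeated curves have settled by ten minutes.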